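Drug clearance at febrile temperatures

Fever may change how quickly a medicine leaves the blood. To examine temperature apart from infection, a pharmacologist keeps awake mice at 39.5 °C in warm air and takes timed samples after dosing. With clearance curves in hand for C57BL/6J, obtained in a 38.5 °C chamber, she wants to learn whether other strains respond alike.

A quick comparison at 38.5 °C could mistake unequal heating for inherited differences in clearance. Required air temperatures can differ by about 5 °C: C58/J, though cooler at rest, holds 39.5 °C at 33.5 °C and exceeds 40 °C at the C57BL/6J setting. Evidence covers few strains, so pilot each from around 33.5 °C, reading implanted transponders every five minutes. Add 0.5–1 °C only after a plateau below target, reduce heat near 40 °C, and remove and cool animals at 40.5 °C or in distress. Compare clearance at matched body temperatures.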